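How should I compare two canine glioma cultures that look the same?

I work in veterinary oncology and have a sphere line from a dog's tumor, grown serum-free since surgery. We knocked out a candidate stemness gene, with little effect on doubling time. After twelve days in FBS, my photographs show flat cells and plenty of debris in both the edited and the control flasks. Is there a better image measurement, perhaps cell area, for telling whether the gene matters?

The measurement most likely to help is the number of floating spheres about three weeks from now. Your photographs cover the period when both cultures attach and die back. Rare survivors may later rebuild spheres in the controls alone, and measuring day-twelve cell shapes cannot tell you whether that will happen.

1. Leave the cultures in serum, unpassaged, until week four or five. Feeding has not been optimized, but twice-weekly half changes are sensible. Recover floating cells from the spent medium and return them.
2. Count spheres in ten randomly chosen fields. Spheres per flask equals the mean count per field multiplied by flask area divided by field area.
3. Run three independent experiments, starting each T25 with one million cells in DMEM/F-12 plus 10% FBS.
4. For protein or RNA, put spheres and attached cells in different tubes. Attached controls can stop expressing the gene, so a mixed sample can mask the difference.

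The support for this comes mostly from H3K27M glioma, and your dog line may behave differently. Watch the controls. If they are still sphere-free after a few months, an empty knockout flask tells you nothing.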